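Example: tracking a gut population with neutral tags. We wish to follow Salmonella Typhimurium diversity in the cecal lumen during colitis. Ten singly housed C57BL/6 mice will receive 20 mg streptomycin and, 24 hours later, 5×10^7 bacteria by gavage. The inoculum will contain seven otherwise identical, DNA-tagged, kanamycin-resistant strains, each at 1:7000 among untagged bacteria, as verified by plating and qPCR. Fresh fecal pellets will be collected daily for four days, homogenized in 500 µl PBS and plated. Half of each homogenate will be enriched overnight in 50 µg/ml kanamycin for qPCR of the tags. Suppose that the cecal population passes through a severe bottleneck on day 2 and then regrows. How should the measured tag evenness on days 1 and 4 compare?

Let's start with the numbers. Each tag enters as about 7,000 cells, and streptomycin clears competitors, so a suitably resistant strain should establish with all seven well represented. A day 1 pellet should hold roughly thousands of cells per tag.

Now we follow the handling. Brief homogenization in PBS treats all tags alike, and halving the sample costs little. Kanamycin removes untagged cells, but the tagged strains share their resistance and growth rate, so enrichment should preserve their ratios. Sampling matters near the population minimum, when a pellet may miss surviving tags, but hardly at all after regrowth.

The cage floor also does something: it stores feces that a mouse can eat. Single housing prevents exchange between mice, but old pellets could return lost tags. To erase the signal, tens of thousands of bacteria would have to survive the stomach and the inflamed gut, then establish before the residents rebound. Pellets contain enough, but arrivals during the crash face the same killing, and later ones are quickly outnumbered. We would expect softening of the effect more than erasure, and grid floors or fresh cages would limit it.

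So evenness should be high on day 1 and markedly lower on day 4, even with total counts restored. With 7,000 survivors, each tag averages one cell and has about a 37% chance of loss, with different winners in different mice. A much tighter bottleneck could remove every tag, which we should score as tag loss because evenness is then undefined.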